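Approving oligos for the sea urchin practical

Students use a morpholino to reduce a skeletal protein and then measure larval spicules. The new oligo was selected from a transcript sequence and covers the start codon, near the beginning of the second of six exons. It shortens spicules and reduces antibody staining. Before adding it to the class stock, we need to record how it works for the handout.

The start codon sits in an internal exon. A morpholino bound there can make the cell skip that exon, which would reduce staining just as blocked translation does.

1. Align all 25 bases to the genome. If the target crosses a junction, about 12 consecutive matches may cause intron retention, although evidence for that is sparse.
2. Extract RNA from larvae given the class dose and from control-injected siblings. Treat it with DNase and include reactions without reverse transcriptase, because genomic DNA mimics retention.
3. Perform RT-PCR from exon 1 to exon 3, since only some oligos alter splicing. Skipping subtracts the length of exon 2, whereas retention adds an intron's length. Long introns need an intronic primer.
4. Sequence bands enriched over controls to identify lost start codons or premature stops.
5. Measure normal product against a reference transcript, because decay can hide abnormal RNA.
6. Test a non-overlapping oligo and check splicing of close paralogues to assess specificity.

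Describe any confirmed splicing change in the handout, noting that translation may also be blocked.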